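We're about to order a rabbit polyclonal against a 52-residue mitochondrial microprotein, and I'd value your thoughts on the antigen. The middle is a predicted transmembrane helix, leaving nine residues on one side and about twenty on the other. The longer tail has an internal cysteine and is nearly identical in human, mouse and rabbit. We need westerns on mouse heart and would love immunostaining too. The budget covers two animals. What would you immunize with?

I'd use the twenty-residue tail on KLH, leaving out the helix. Conservation may weaken the response, but it is still your best source of epitopes.

1. Couple through the end nearest the membrane using an added azide and click chemistry, since maleimide would also tether the internal cysteine. Keep the outer terminus native.
2. Immunize both rabbits, adding the nine-residue mouse tail as a separate conjugate for insurance. Check first that neither tail is a cleaved presequence.
3. Screen bleeds on heart mitochondria using Tricine gels and 0.2 micron PVDF, then affinity purify against each peptide separately.
4. Validate on knockout or knockdown material, especially for staining, since peptide competition doesn't prove specificity.

If the tail lacks lysines and your vendor can't do click coupling, amine coupling is a reasonable substitute.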